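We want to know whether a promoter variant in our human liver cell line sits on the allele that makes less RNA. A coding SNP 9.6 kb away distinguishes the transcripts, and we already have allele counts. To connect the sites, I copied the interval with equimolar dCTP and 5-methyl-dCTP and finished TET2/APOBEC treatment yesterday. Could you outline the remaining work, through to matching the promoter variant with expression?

Your answer depends on recovering molecules that span both sites, so use 5-methyl-dCTP again during amplification. At this length, a normal nucleotide mix can leave you with hardly any intact product. Supplementing it can restore amplification without altering the identifying patterns.

Start with 100 µM each of 5-methyl-dCTP and dCTP, and 200 µM each of the other three nucleotides. Your long-range polymerase must read uracil and incorporate the modified base. Extend for 10–15 minutes at 65–68 °C, and stop at the lowest cycle count, between 15 and 30, that gives sufficient full-length DNA. The benefit has not been widely tested, so compare a plain-dNTP reaction on the same gel.

Next, obtain at least 100-fold short-read coverage per template and assemble by mutation pattern. Recover the original bases using reads from unconverted DNA, taking particular care if either variant resembles a conversion. Remove molecules that switch haplotype, and combine at least ten templates per allele.

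Finally, see whether the promoter variant accompanies the underrepresented coding allele. That establishes linkage, although it does not prove causation.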